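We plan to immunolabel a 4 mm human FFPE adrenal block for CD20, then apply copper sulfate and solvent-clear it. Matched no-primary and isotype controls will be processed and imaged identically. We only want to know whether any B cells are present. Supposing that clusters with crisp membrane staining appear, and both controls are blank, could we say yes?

Pigment posing as cells is the natural worry, but it would appear in your controls too. You are also suppressing background after labeling, which risks dimming the label itself. In cleared blocks copper can do so, probably by affecting bound fluorophores. Results vary between labs, so anyone counting cells should check it on matched pieces, and treat before the antibodies.

That loss, though, could only mislead you by hiding cells. It cannot create antibody-dependent membrane staining, and your question is simply whether any exists. Clusters that remain visible answer it, however much brightness they have lost.

So yes, you could conclude that B cells are present. Your planned order can support that positive finding, though a blank result would not show absence, so check any clusters against both controls at the same settings and report their presence without claiming how abundant they are.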